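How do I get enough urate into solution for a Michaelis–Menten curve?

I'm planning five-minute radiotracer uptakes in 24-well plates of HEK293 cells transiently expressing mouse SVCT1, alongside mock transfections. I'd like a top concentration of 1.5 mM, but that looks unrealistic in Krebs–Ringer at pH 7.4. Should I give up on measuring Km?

Not yet. Add 20 mM CAPS to your Krebs–Ringer and bring it to pH 10, where that much urate dissolves. Despite the extra ionisation, mouse SVCT1 can move tracer at about its usual speed during an assay like yours.

First run 10 µM label in both buffers, sodium-matched and mock-subtracted, checking pH and cell integrity. Similar uptake in intact cells means you can run the curve, though the result is a pH 10 Km, since tracer tests only Vmax/Km. If the check fails, stay neutral and report rate over concentration.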